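**Stir copper with fluoride before adding the boronate**

When alcohol-enhanced, copper-mediated radiofluorination of an aryl pinacol boronate gives poor conversion, the natural response is to add more precursor. But for the unhindered, para-substituted boronate precursor of the PET tracer [18F]PPY1 in n-butanol and dimethylacetamide (DMA), a short pre-stir does more. Stirring [18F]TBAF with Cu(OTf)2(py)4 for 5 minutes at room temperature before adding the boronate roughly doubles conversion at 7 µmol (3 mg) of precursor. That beats raising the loading to 12 µmol (5 mg) without a pre-stir. With the pre-stir, the two loadings perform almost equally well.

One possible, unproven explanation is that a copper–fluoride complex forms first and eases transmetalation, though the extra stirring may simply dissolve more of the dried fluoride.

Make the pre-stir your default, and start with this procedure for similar boronates.

1. Dissolve about 7 µmol of boronate in 300 µL DMA. Separately, dissolve equimolar Cu(OTf)2(py)4 (4.9 mg) in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, then dissolve it in 200 µL n-butanol.
3. Add only the copper solution and stir for 5 minutes at room temperature.
4. Add the boronate solution and stir at 110 °C for 10 minutes.
5. Cool, then quench with 1 mL water.

For [18F]PPY1, expect about 80% conversion by radio-TLC and about 50% decay-corrected isolated yield. Heating for 15 minutes adds little. Keep n-butanol:DMA at 1:2 by volume, since conversion drops by about a third at 1:9 and by about three quarters in DMA alone.

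The gain is known for this precursor at 7–12 µmol, and it shrinks to about 1.5-fold at the higher loading. Don't assume the same gain below 7 µmol or with other scaffolds, precursor classes, fluoride sources, copper complexes, solvents or volumes.

High conversion does not carry over to the ortho isomer, which reaches only about 10% even with pre-stirring. More precursor and longer heating are still reasonable there, but expect to gain only a few percentage points.

On a new substrate, confirm the gain with duplicate runs at 7 µmol against controls without the pre-stir. Match the fluoride batch, stock solutions, volumes and heating.

When conversion is poor at low loading, stir the copper with the fluoride for 5 minutes before you spend more precursor.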